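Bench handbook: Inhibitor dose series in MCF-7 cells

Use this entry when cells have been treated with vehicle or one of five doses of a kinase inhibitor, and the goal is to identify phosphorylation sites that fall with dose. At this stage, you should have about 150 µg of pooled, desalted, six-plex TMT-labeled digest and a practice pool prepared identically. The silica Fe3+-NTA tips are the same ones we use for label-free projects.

Complete these steps with the practice pool before using the dose series.

1. **Make 0.5% acetic acid for loading.** Add 250 µL of glacial acid to water for a final 50 mL, with no acetonitrile, and confirm a pH near 3.0. This choice matters most. Label-free buffers, even 6% acetic acid, can let TMT-labeled phosphopeptides drain through unbound.
2. **Condition the charged tip, dissolve the peptides and load, all in this solution.** Binding then takes place entirely under mild conditions. During practice, load half the pool in the label-free buffer on another tip to provide a reference.
3. **Collect the flow-through and every wash.** Missed phosphopeptides can be sought there later.
4. **Rinse with 1% trifluoroacetic acid in 80% acetonitrile, and then with 0.5% acetic acid.** The harsh rinse removes contaminants after phosphopeptides have had their chance to bind.
5. **Release the peptides with 200 mM ammonium dihydrogen phosphate.** Free phosphate displaces them from the iron. Desalt before LC-MS.
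6. **Judge the buffers on phosphopeptide numbers and shared precursor areas as well as specificity.** A very clean eluate can still be a small share of what went in. Dose curves also give no warning, since every channel loses the same fraction.
7. **Measure what was missed.** Dry and desalt the collected liquid, and repeat the mild enrichment on it. With a peptide's original eluate area as E and its repeat area as F, record E/(E+F). Treat this as a ceiling, since peptides that never bind are absent from both. TMT-labeled standards added before versus after enrichment give the absolute figure.
8. **Adjust the input.** Scale the label-free amount by the ratio of unlabeled to labeled recovery to cover any remaining shortfall.

Support for this recipe is limited to human digests, six-plex TMT and homemade silica tips, and 0.5% is not a proven optimum. Repeat the practice run for TMTpro or another resin. TiO2 also loses labeled phosphopeptides, but this recipe must not be transferred to it.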